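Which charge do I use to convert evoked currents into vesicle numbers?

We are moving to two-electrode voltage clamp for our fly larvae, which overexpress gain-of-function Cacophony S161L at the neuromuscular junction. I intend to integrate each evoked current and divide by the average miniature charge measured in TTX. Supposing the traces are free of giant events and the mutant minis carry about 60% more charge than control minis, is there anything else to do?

Yes, check that your average mini represents one vesicle. Clamping removes nonlinear summation, but two vesicles released together still deliver the charge of two. Minis at these junctions can remain enlarged in TTX, and multivesicular release is one possible reason. If the single quantum is unchanged, your calculation would miss nearly 40% of the vesicles.

Take a few preparations of each genotype and stimulate without TTX in 0.14 mM calcium, at your usual holding potential. If multiquantal responses persist, use 0.1 mM so that most trials fail. Integrate every sweep over the same window, make a histogram, and find the first peak beyond the failures. If it is blurred, aim for about 80% failures and about 100 successes. This isn't a proven improvement, and single quanta must be distinguishable from your clamp noise.

If the peak agrees with the large minis, your original calculation stands. If nothing resolves, report evoked responses and failure rates only. If the peak is normal and below the mean miniature charge, try it as the denominator for your working-calcium data.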